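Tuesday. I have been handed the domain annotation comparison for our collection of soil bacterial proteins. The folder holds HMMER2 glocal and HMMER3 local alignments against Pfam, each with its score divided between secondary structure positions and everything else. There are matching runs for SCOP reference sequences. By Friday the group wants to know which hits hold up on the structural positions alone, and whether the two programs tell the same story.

My first instinct is to use 0.1 throughout and watch HMMER2, since removing forced loop penalties should flatter its bad alignments. But that gets the direction wrong. HMMER3's reported false hits look more significant after rescoring, perhaps because only strong fragments survive its filters. And 0.1 would let through half or more of either program's false hits.

So I need two calibrations. I'll map each reference superfamily to all its Pfam models and label hits to other models negative. For each program, I'll plot the fraction of reported negatives with fold-critical E ≤ t, then find where that curve reaches 1%. I expect HMMER3's cutoff to land some 100 to 1,000 times lower. That expectation has a slim basis, so I'll reserve some superfamilies to test errors and sensitivity, and look at whether the strongest negatives really share a fold.

Friday's table needs raw counts as well. HMMER2 can report so many more negatives that more get through at a lower percentage. I mustn't present any of this as a ranking of overall accuracy.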